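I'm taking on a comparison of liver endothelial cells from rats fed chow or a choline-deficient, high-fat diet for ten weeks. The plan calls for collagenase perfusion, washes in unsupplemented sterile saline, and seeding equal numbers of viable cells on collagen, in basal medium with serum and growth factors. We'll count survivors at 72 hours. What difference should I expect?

Most people would worry about poor yield from fatty liver, but seeding by viable count evens that out.

The less obvious assumption is that both organs are equally free of microbes. Chronic disease can open a route for bacteria into tissue, and once they are there, sterile solutions do nothing to keep them out of the dish. I might expect somewhat worse survival from injured cells anyway, but bacterial growth would exaggerate the gap, and I'd put it all down to endothelial damage.

Mice on the comparable diet CDAHFD can give contaminated stellate preparations as a rule, with chow controls unaffected. Gut bacteria in the liver are the probable source, and the remedy is antibiotics in every buffer from digestion on. Whether rat endothelial preparations share the problem is something I need to find out before predicting a number.

I'll try one rat per diet with a buffer-only well, inspect daily and save liver for 16S qPCR. Growth restricted to the diet culture would implicate the tissue. In that case I'll repeat with penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in both groups' buffers, keep antibiotics in the medium, and confirm that these cells tolerate them.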